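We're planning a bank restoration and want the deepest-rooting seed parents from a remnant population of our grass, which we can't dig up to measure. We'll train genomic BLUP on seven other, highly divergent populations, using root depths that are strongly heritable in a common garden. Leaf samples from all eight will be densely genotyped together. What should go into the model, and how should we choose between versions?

Root measurements are often too noisy to train on, but your high heritability puts that aside. The awkward part is that your candidates lie outside every measured group. Adjustments that are harmless among known groups can fail on an outsider, either by discarding comparisons that it needs or by extending a shaky trend to it.

For you, those adjustments would be a fixed population factor and fixed principal components. Probably for those reasons, the first often weakens rankings within a new population, and the second occasionally wrecks them. You might collect from shallower-rooted parents and never know. This isn't seen in every lab, so let your garden data decide.

Begin with root depths adjusted for garden layout, leaving population differences intact. Fix only the intercept, include all eight populations in the relationship matrix, and rank on predicted genetic values. Then treat each garden population in turn as the remnant: hide all its phenotypes, and score each version within it. Hiding random individuals can miss the harm. Accept a structure term only when it improves accuracy consistently, having examined its worst showing as well as its average.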